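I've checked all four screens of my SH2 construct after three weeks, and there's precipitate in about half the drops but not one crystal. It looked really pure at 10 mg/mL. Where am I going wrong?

Probably nowhere, since precipitate in half the drops suggests a sensible concentration. My best bet is floppy ends or a tag. Compare your boundaries with an AlphaFold model, trim disordered residues and cleave the tag. Limited proteolysis showing a stable, slightly smaller band would support this.

Next, SH2 domains often crystallize better with a ligand, so try a known phosphotyrosine peptide at 1.5-fold molar excess, checking its pH first. Aggregation is the other suspect, which a gel can miss. Check by gel filtration and screen the fresh main peak with 1 mM TCEP. If a dimer peak also resolves, screen it separately and straight away, since the forms may slowly interconvert and only one may crystallize.

Meanwhile, inspect the precipitates under crossed polarizers and seed from anything microcrystalline. If most are heavy and brown, try 5 mg/mL and 4 °C. Failing that, try surface entropy mutations or a close homologue.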